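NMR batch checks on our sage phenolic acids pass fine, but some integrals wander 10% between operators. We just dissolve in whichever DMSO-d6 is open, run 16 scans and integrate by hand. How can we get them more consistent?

Hand integration is probably the biggest source, so fix the processing first. To confirm it, have everyone process the same raw data file. If the spread persists, it's processing. If it disappears, compare repeat runs of one tube with separately prepared samples to distinguish acquisition from preparation.

Use one saved method with 0.3 Hz line broadening, careful phasing, baseline correction and fixed integration regions. Choose sharp, isolated C–H signals, avoiding hydroxyls, anything near water and any peak whose width varies between samples.

Standardise the sample too, for example 10 mg in 0.6 mL from a fresh DMSO-d6 ampoule, run the same day. Open bottles absorb water, which shifts exchangeable signals and distorts nearby integrals. If particular C–H peaks stay broad and integrate low, as they can in salvianolic-type acids, see whether a few microlitres of D2O sharpens them, and if so add the same amount every time. Otherwise, try methanol-d4.

For acquisition, fix the temperature, allow five minutes to equilibrate, and use a 90 degree pulse with a delay of at least five times the longest T1. Thirty seconds is a reasonable start until you've measured it. Sixteen scans is enough if the smallest peak you integrate has a signal-to-noise ratio of about 250 or better; otherwise use 64.

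That should bring good peaks within about 1 to 2%. Keep one dry batch as a control for each operator to prepare periodically, so you can spot drift.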